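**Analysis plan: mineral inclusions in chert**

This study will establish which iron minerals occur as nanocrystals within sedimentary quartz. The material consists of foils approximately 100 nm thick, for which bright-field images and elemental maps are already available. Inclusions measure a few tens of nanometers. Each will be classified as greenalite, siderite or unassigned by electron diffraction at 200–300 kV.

These patterns form as electrons cross both host and inclusion, often diffracting in each. Subtracting quartz reflections therefore leaves misleading spots at g(mineral) ± g(quartz), where g denotes a reciprocal lattice vector.

Because quartz loses crystallinity sooner, we will irradiate each selected area until its quartz reflections become a diffuse halo, then acquire the pattern for indexing. Dose thresholds are unmeasured, so an expendable inclusion will be treated first. Comparison with a pre-exposure pattern will screen for decomposition.

Greenalite assignments will require both 7.2 Å layering and the approximately 23 Å superlattice. Siderite will be matched against 3.59, 2.79, 2.35 and 1.73 Å.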